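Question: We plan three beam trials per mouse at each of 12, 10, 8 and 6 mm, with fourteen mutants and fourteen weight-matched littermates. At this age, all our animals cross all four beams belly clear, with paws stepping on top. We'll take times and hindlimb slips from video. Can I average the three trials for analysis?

Best answer: Body size is the usual objection, but you've matched weights.

A subtler issue is averaging a score that two different processes could produce, since one can disguise the other's loss. A drug that destroys a protein through two enzymes can stay potent when altered to use just one, probably helped by higher levels inside cells. On beams, impaired mice sometimes crawl as fast as others walk, which is why trials are sorted into walk, crawl or fail. Reports conflict, so that needs checking line by line.

But that masking requires crawlers, and your description already supplies the check: every animal walks, even at 6 mm. Go ahead and average times and slips per mouse at each diameter, then compare genotypes with diameter as a repeated measure.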